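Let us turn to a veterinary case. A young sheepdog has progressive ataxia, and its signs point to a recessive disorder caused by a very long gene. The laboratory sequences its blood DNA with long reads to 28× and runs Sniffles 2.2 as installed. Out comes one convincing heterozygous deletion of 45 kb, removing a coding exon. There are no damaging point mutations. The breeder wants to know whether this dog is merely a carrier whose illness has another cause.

We cannot tell the breeder yet. Above 50 kb, Sniffles rejects deletions whose central depth exceeds about 0.66 of flanking depth. A heterozygote sits near 0.5, so uneven coverage can erase a larger deletion on the dog's other chromosome.

Plot binned depth over the gene and several megabases around it. Twice the local depth divided by the diploid baseline gives copy number. Then rerun with `--long-del-coverage 1.5`, checking new calls against depth and junction reads. Judge large gains from your plot, because tuning and realignment may leave them uncalled. If a second variant appears, phase the pair.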